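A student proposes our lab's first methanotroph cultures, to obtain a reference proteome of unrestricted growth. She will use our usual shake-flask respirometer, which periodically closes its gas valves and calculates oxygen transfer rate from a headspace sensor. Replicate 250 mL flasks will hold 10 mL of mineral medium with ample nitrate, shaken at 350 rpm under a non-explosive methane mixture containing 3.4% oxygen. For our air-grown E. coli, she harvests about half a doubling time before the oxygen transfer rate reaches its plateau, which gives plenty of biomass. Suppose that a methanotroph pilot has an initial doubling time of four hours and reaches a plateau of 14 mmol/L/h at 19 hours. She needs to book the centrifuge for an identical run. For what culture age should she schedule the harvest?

Carrying over her E. coli rule gives 17 hours, so the issue is whether cells are still unrestricted at about 70% of the plateau rate.

Nitrate is ample, so it is an unlikely limit. Closing the valves depletes the headspace, but that holds roughly 0.3 mmol of oxygen, and a five-minute closure would remove only about 4%. The plateau itself scales to about 86 mmol/L/h in air, which is plausible for this filling and shaking. It probably reflects oxygen transfer, although I cannot exclude methane without knowing its fraction.

However, the gas mixture also sets the dissolved concentration at which cells approach that ceiling. At 70% of maximum transfer, dissolved oxygen is about 30% of saturation. That means around 70 micromolar under air, but only 11 under her mixture, where saturation is about 38.

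E. coli would hardly notice, because its respiratory oxidases have very high affinity. A methanotroph also needs oxygen as a substrate for methane monooxygenase, the first step in obtaining all its carbon and energy. From my general knowledge, that enzyme can have a much weaker affinity, with half-saturation reaching the ten micromolar range, depending on its form and the strain. There is thus a real risk that growth slows and the proteome adjusts while the transfer rate is still climbing. An initial doubling time of four hours does not show that this pace lasted until 17 hours.

Going back to 15 hours gives about half the plateau rate and 19 micromolar oxygen. At 11 hours, she has about a quarter of the rate and 29 micromolar, and going earlier gains little. Assuming a typical yield of 6 grams of dry cells per mole of oxygen, each flask would then hold about a milligram, which is plenty for proteomics.

I would book the centrifuge for 11 hours. Before confirming, she should plot the existing pilot rates logarithmically and move earlier if the line has already bent by then. I am fairly confident in this window, though less sure how much harm waiting until 17 would do.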